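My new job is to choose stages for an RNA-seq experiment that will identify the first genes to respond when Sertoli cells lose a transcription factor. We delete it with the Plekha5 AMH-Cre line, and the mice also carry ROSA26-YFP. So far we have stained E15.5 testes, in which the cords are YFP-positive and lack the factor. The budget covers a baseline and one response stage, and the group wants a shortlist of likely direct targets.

Most people would take E12.5 as "before" and E15.5 as "just after," following the cited E14–15 activity. But that date only tells me deletion has occurred by then. Essentially all Sertoli cells can be reporter-positive at E12.5, and protein can vanish about a day later. My baseline could already be recombined, and my shortlist could be full of secondary effects.

Before sequencing, I will stain E11.5 (sexed by PCR), E12.5, E13.5 and E14.5, including Cre-positive reporter controls with wild-type target alleles. Using WT1 and cord position, and excluding PAX8-positive rete, I will calculate each embryo's YFP-positive share of Sertoli cells and the protein-negative share of those cells. I will verify excision by PCR on sorted fetal cells.

The response sample belongs at the first stage with protein loss, alongside age-matched controls. I will call a baseline unrecombined only once I have shown it, even at E11.5.

Other labs' findings are mixed, and the one-day lag comes from a single target, so this pilot has to check both timings for us.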